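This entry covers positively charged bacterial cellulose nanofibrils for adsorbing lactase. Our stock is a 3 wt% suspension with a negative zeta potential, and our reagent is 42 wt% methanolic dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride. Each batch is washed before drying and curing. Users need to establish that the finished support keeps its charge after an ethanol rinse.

1. Disperse 33 g of stock in 133 mL of methanol for 30 minutes to expose the fibril surfaces.
2. Mix 83 mL of reagent with 333 mL of water, **bring it to pH 8**, and stir for two hours to hydrolyze it. Avoid the conventional pH 4, which relies on curing and can leave virtually no silane after our earlier wash.
3. Combine both mixtures, **restore pH 8 if needed, and stir for 24 hours** at room temperature. This step matters most, probably because condensation makes the silane resistant to washing.
4. Centrifuge and wash well with water to remove loose reagent. Freeze-dry, then cure for one to three hours at 110–150 °C. Begin at the low end, since no optimum is known.
5. Rinse a sample with ethanol and measure its zeta potential beside untreated cellulose. Accept only positive batches, because success with bacterial cellulose cannot be assumed. A pass shows retention without proving covalent bonding.
6. Examine redispersed material by electron microscopy before adding enzyme, since clumped fibrils and particles of about 10 µm are likely.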